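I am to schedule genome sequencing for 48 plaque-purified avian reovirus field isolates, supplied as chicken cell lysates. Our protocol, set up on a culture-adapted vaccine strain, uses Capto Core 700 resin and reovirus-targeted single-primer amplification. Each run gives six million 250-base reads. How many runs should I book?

Mixed strains are the obvious worry, but plaque purification makes them unlikely. What bothers me is that our expected yield comes from a different kind of sample. A borrowed figure carries its source's properties along, so forecasts lean toward that source. Colloid chemists meet this when they scale a bead-clumping dose from long polymers to short ones and get no clumps, possibly because small coils slip into the beads' coating.

My source is a vaccine strain, which may reach a higher titer and so outweigh leftover host RNA. If I booked one run on its record, I would probably get patchy genomes.

Resin and amplification typically leave field isolates at just 1–5% viral reads. Depleting host rRNA before reverse transcription usually lifts that above 50%, so it belongs in every preparation. After extraction I will hybridize probes to chicken 18S, 28S and mitochondrial RNAs, digest with RNase H and then DNase I, and clean up with beads. At 50%, about 56,000 reads per isolate should give 200× depth. I will book one run, with depletion.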